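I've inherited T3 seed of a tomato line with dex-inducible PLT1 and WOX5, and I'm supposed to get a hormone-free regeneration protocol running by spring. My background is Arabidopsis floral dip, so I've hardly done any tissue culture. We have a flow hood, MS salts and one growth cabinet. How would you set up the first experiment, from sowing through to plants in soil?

I'd induce cotyledons locally with dex beads, allowing about four months to reach soil. Continuous 10 µM dex in the medium gives masses of stalled globular embryos, possibly through crowding or excess induction. Beads give fewer, but these can become plants.

1. Sterilise 60 seeds, plus wild type, in 70% ethanol for one minute, then 1% hypochlorite with Tween for 15 minutes. Rinse five times.
2. Sow on half-strength MS at 25°C with 16-hour days. Genotype for both transgenes, since T3 may still segregate.
3. Pipette 10 µL drops of sterile 1.6% alginate into 1% calcium chloride. Soak for over an hour in liquid MS with vitamins, 2% sucrose and 0.5 g/L MES, pH 5.8, then in the same with 10 µM dex (try two hours).
4. At 8 to 10 days, trim both ends off the cotyledons on wet sterile paper. Lay them underside down on dex-free MS with vitamins, 3% sucrose and 0.8% agar, pH 5.8.
5. Try one bead on top of each until embryos appear, around four weeks, removing it earlier if they stall. Use six plates of six explants, plus DMSO-bead and wild-type controls. Compare a few given one or two weeks on 1 or 10 µM dex medium (add dex after autoclaving).
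6. Subculture fortnightly. Count and pick off embryos with cotyledons, grow them without dex, and root 2 cm shoots in jars of half-strength MS.
7. Wash off the agar, pot up under a lid and vent gradually over ten days.

If nothing responds, try fresh beads or hypocotyls, and check transgene expression. A side plate with 2 mg/L zeatin will show whether your explants can regenerate at all. Sow a backup batch two weeks later in case of contamination.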